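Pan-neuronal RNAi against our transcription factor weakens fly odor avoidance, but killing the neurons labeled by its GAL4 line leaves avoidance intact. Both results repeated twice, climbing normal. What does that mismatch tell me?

Most likely, the factor is needed in neurons that your GAL4 line misses. Such lines often capture only part of a gene's expression, and may omit cells that express it during development. Normal climbing argues against a general motor defect.

There are three other good possibilities. The RNAi may have an off-target effect, the ablation may have spared enough cells to sustain avoidance, or neurons lacking the factor may disrupt the circuit through abnormal activity even though removing them is tolerated. Weakly expressing neurons in particular might make too little toxin to die yet still need the factor.

The quickest test is to drive the same RNAi with your GAL4 line, alongside driver-only and UAS-only controls. Impaired avoidance would suggest malfunctioning neurons or incomplete killing, so count survivors with an independent marker. Intact avoidance, with knockdown confirmed, points to neurons with little or no GAL4 or to an off-target effect. In parallel, repeat the pan-neuronal experiment with a nonoverlapping hairpin, or rescue with an RNAi-resistant transgene.

If the phenotype holds, stain for the factor in flies expressing GFP under your GAL4 to find the missed cells. Keep faint cells as candidates if their staining falls with pan-neuronal RNAi, and check whether they survive ablation. Then narrow the site with Orco-GAL4 for most olfactory sensory neurons, GH146 for projection neurons and OK107 for mushroom bodies. Adding temperature-sensitive GAL80 will separate developmental from adult requirements.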